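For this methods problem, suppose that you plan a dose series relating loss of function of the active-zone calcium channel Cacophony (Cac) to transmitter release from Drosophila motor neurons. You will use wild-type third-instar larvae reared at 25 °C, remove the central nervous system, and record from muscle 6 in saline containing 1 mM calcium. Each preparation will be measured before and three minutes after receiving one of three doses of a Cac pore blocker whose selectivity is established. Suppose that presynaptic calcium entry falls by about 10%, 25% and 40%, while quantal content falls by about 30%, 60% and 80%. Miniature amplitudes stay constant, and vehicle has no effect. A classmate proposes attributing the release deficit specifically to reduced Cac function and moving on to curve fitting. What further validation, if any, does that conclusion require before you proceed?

We should ask what else could reduce release when we add this blocker. An off-target action is the usual worry, but selectivity is established, and we see calcium entry fall with dose. Rundown or a solvent effect should appear with vehicle, which does nothing. Differences between larvae are handled by measuring each preparation against itself.

Could the muscle simply be responding less? Reduced glutamate receptor sensitivity or a leakier membrane should shrink the miniatures, and they stay constant. Altered central drive cannot explain it either, because we have removed the central nervous system.

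Might compensation distort the relationship? With a chronic mutant we would worry about altered synaptic development, but these are wild-type animals treated for three minutes. This junction can show homeostatic potentiation within minutes, so speed alone does not dismiss it. However, its established trigger is impaired postsynaptic receptor function, of which we have no sign, and it would oppose the deficit rather than create it.

Is the loss of release too large for the loss of calcium? Release depends steeply on calcium, so we can try a simple power law. The remaining calcium fractions are 0.90, 0.75 and 0.60. Cubing gives 0.90³ ≈ 0.73, 0.75³ ≈ 0.42 and 0.60³ ≈ 0.22, close to the remaining release fractions of 0.70, 0.40 and 0.20. That is ordinary cooperativity, leaving no excess deficit for something like conduction failure to explain. Nonlinear summation, if we record voltages, could affect the exact exponent, but it would compress the apparent reduction and could not manufacture it.

So we can agree with our classmate and proceed to curve fitting without further validation. We can be highly confident that the deficit reflects acutely reduced Cac function under these conditions, and we should expect an apparent exponent a little above three, with its precise value less certain from only three doses.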